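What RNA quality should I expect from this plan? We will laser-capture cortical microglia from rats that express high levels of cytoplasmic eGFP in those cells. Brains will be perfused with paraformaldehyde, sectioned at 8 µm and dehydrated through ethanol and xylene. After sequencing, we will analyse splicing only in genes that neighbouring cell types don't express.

Stray RNA from adjacent cells is the usual concern, but your choice of genes takes care of that.

I would question the step whose only job is to carry a label through processing. An intense signal can lose a good deal and still be read, so safeguards like this often go in without being needed. Basement membranes digested with collagenase still give strong collagen IV signals by mass spectrometry, probably from resistant ends of the molecule.

Your plentiful eGFP may also be hardier than the plan assumes. With fixation, expect reduced RNA yield and integrity, and so potentially fewer splice junctions detected.

In mice, bright soluble eGFP needs no aldehyde for capture. Sucrose-preserved brain avoids the usual dimness of fresh-frozen tissue and can reach RNA integrity numbers above 8. I suspect that rats will behave similarly, but test one. Perfuse with PBS and then 20% sucrose, scaling up from the mouse's 20 ml each, immerse overnight in 30% sucrose, and freeze in −40 °C isopentane. Look for cells after xylene and an hour's vacuum drying, and assay the leftover tissue's RNA. Return to fixation only if that pilot fails.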